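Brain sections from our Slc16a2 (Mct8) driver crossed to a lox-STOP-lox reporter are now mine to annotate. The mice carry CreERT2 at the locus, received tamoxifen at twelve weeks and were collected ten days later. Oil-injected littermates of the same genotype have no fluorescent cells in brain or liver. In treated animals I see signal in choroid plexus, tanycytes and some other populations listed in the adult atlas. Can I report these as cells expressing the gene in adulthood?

The usual approach is to interpret Cre labeling from adult expression, and its weakness is that recombination also preserves embryonic activity. Tnfrsf17 belongs to antibody-secreting cells in adults, yet it is transiently expressed in 4- to 8-cell embryos, and its constitutive Cre labels everything despite a clean direct reporter. Constitutive Mct8-Cre also labels virtually all cells, probably through a pulse soon after implantation. With a constitutive driver, I would go through the embryo transcriptomes one stage at a time, continuing past implantation, before interpreting anything.

These mice, however, carry CreERT2 and first received tamoxifen at twelve weeks. Had the enzyme leaked in the embryo, the oil-injected carriers would have labeled patches or whole labeled organs. They have none, so the signal dates from adult induction, and the ordinary reading holds.

I will annotate the sections against the adult atlas, confirm cell identities with marker stains, and count labeled cells by region and animal. I will report them as cells in which the locus was active around the time of dosing, with the oil controls shown alongside. Since induction can be incomplete, I will not call every dark cell a non-expresser.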